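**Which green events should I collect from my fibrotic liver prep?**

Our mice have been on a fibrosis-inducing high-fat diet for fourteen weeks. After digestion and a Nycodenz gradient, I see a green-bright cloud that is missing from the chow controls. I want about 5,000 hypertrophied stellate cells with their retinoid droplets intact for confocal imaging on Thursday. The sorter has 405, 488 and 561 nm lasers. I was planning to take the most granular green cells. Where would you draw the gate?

**Best answer:** Put a ceiling on side scatter and collect the medium band of your green cloud. The most granular cells usually come out opaque, with a diffuse glow instead of separate droplets, despite looking pure on reanalysis. Switch side scatter to linear to distinguish the bands, and read it from your 561 nm laser if you can. Even then, expect only around half to be intact, so allow 10,000–15,000 cells before handling losses. This has only been tested narrowly, so sort a little of each band and place the cutoff by microscopy.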